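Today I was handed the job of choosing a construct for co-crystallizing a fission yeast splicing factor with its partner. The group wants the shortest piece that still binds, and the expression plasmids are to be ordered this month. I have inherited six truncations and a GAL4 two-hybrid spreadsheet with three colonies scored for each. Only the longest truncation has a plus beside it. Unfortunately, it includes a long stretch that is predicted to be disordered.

My choice depends on those minuses being real. If a binding piece lights up only 5–20% of colonies, three picks will miss it at least half the time, and I could spend months on a needlessly floppy construct. I don't know whether our proteins behave like that, so I need counts. I'll grid 100 unpooled colonies per truncation on reporter and viability plates, parent first, with equally large empty-vector controls. Any piece whose responding fraction beats background in two independent transformations stays in contention, however many patches are blank. I'll verify the shortest by pull-down before ordering.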